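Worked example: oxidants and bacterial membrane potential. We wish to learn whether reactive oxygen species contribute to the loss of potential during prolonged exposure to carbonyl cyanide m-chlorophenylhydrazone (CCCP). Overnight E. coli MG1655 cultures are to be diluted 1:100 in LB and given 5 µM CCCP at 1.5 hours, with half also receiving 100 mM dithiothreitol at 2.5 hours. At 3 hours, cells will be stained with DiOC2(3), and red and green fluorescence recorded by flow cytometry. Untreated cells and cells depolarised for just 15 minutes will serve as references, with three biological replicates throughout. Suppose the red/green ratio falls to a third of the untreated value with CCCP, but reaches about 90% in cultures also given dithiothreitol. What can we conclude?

From the cell's side, CCCP is a continuous proton leak. For the first hour, it shuttles protons inward while respiration keeps pumping them out. The depolarisation needs no lasting damage, and if the carrier disappears, a respiring cell can rebuild its potential within minutes.

Then dithiothreitol arrives, in 20,000-fold excess over CCCP. Carbonyl cyanide phenylhydrazones react with thiols at their nitrile groups, giving products that no longer uncouple effectively. At 100 mM thiol reagent, most of the CCCP is likely to be consumed well within the remaining half hour. The cell therefore reaches the cytometer having recovered in medium with little active uncoupler. This alone could give 90% of the untreated ratio, even if oxidants played no part. Indeed, scavenging oxidants could hardly restore so much potential while an intact protonophore kept conducting, and your 15-minute reference shows how much depolarisation occurs without prolonged exposure.

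We can conclude that the depolarisation is largely reversible, but not that reactive oxygen species caused it. The likeliest explanation is chemical inactivation of CCCP. To check, incubate CCCP with dithiothreitol in cell-free medium for 30 minutes, follow its absorbance spectrum, and test whether the mixture still depolarises fresh cells, alongside dithiothreitol alone. To address oxidants, use a thiol-free approach, such as catalase or superoxide dismutase overexpression, and ask whether it reduces any extra loss of potential between 15 and 90 minutes. Glutathione and N-acetylcysteine would have the same problem as dithiothreitol.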